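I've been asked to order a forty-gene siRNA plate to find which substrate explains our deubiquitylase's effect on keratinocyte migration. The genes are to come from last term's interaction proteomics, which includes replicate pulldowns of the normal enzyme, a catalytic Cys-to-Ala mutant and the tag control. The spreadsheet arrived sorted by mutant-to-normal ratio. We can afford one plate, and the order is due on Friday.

A Cys-to-Ala bait can lose substrates that the normal enzyme binds, probably because free ubiquitin clogs its active site. If I order the top forty rows, the gene we want might never get screened.

I'll rebuild the pool from each bait versus tag (twofold, 5% FDR), accepting either result, and reserve wells for consistent binders of the normal enzyme alone. Evidence for clogging is slim, so I'll request a ubiquitin blot of the pulldowns. Strong mutant-only bands at 8–17 kDa would earn those genes first pick of the wells.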